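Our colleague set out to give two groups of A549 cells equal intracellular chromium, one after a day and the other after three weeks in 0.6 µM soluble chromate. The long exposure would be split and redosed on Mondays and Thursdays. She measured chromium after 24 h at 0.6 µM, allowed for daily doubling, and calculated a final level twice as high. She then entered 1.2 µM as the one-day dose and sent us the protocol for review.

Extrapolating upward from day one assumes constant uptake per cell, which is unreliable here. Passaged A549 cells can level off near a third of their 24 h concentration despite redosing and reduced growth, so the match may lie nearer 0.2 µM. That ratio has limited support, so she should first measure chronic cultures weekly for two weeks to confirm a plateau. She should then multiply 0.6 µM by the chronic-to-acute burden ratio, with backgrounds subtracted, test doses around that estimate at equal harvest density, and interpolate.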